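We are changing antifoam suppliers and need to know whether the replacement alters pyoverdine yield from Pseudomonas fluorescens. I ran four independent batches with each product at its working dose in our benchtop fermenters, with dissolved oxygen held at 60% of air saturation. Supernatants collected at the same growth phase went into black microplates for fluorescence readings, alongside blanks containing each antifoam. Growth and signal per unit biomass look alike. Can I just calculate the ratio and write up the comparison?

Yes, the usual analysis is appropriate. Negative pyoverdine results deserve a second look when the cells were grown in wells, where poor oxygen supply may lower control production and mask an inhibitor. Your cells grew with dissolved oxygen measured and maintained, in the equipment you intend to use. The microplates served only for measurement, so a flask retest is unnecessary.

Subtract the matching antifoam blank from each reading, make sure the readings fall within the linear range, and divide by biomass. Average any duplicate wells so that each batch contributes one value. Then calculate R = mean normalized signal with the replacement / mean normalized signal with the current product, and obtain a confidence interval from the variation among batches. The percentage lost is 100 × (1 − R).

If the interval excludes any change large enough to matter to your process, report no substantial difference. Give the strain, medium, antifoam doses, oxygen setpoint and harvest phase. If the interval is too wide to decide, you need more batches.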